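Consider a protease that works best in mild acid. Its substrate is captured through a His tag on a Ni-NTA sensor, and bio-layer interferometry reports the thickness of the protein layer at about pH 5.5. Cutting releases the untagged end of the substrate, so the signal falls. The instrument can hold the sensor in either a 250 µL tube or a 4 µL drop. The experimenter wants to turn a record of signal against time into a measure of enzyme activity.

The usual approach is to run everything in tubes and call the slope cleavage, but acid also releases intact substrate. The trace therefore follows this balance:

Observed loss rate = cleavage + tag release − rebinding.

Released protein reaches a concentration equal to its amount divided by the volume. In a tube it is too dilute to rebind much, leaving a background loss of a few percent per minute. A drop is about sixty times smaller, so rebinding can plausibly offset release. Cleaved fragments have no tag and still leave. Thus, in a drop, expect a level blank and a slope that reflects cleavage.

The procedure follows from this. Record a baseline, load to saturation, and wash for 60 seconds in a tube. Wash for 30 seconds in a fresh drop so the transfer shift settles, then replace it with 4 µL of protease in the same buffer. Calculate −Δsignal/Δtime over roughly 2 to 10 seconds, less the drop blank rate.

Rebinding is inferred, and evidence for drop stability is limited, so confirm flatness in your buffer for the full measurement time.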